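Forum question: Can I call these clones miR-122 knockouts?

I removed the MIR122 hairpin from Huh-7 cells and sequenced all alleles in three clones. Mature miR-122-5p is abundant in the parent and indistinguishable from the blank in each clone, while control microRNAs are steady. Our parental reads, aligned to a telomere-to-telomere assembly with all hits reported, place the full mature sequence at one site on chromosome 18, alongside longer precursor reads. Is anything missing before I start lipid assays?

Best answer: Yes, you can call them knockouts, and you can start the lipid work.

The time to hesitate is when a microRNA might have a second source. Older human references leave out most ribosomal DNA, so a short sequence can look unique while also matching hundreds of transcribed repeats. That applies to miR-1275 and miR-4466, both annotated on chromosome 6. Even for those, the repeats are only candidates. Labs' findings differ, and transcription does not show that a mature product is made. Anyone in that position should search a complete assembly with the mature sequence and check what their own deletion leaves behind.

Your alignment already answers the question. The reference included the ribosomal repeats, the aligner was allowed to report every hit, and you still got one site, with precursor reads to support it. Such a microRNA should vanish with its gene, and you have measured exactly that. Carry all three clones forward alongside the parent, with your usual controls for clonal variation.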